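Bacteria flooded with unlabeled zinc can release radioactive zinc more slowly than those given a gentler dose. The flood is supposed to expose export, but it overloads the cells, possibly inhibiting them or diluting the tracer competing for their pumps.

Plant mitochondria stained with MitoTracker Red can appear longer than those marked with a fluorescent protein, perhaps owing to voltage changes or stray binding. In each case, something introduced to take a reading also biases it.

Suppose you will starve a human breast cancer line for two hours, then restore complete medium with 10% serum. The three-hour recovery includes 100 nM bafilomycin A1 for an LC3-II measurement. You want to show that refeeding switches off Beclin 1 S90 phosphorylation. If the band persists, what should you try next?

The supposedly recovered cells are still under an intervention, which may hold them away from their normal state. Match the parts:

- The added zinc and the dye correspond to bafilomycin.
- Export rate and mitochondrial length correspond to phospho-S90.
- Falsely slow export corresponds to falsely poor recovery.

The direction comes from knowledge of this drug. At this exposure it induces S90 phosphorylation in fed cells, probably through oxidative stress, so it could replace the signal that refeeding removes.

Repeat the recovery without bafilomycin before trying richer medium. Compare phospho-S90 over total Beclin 1 in drug-free fed, starved and refed cells. If refeeding works, the last should fall toward the first. Add never-starved cells given bafilomycin to see what the drug does alone, and keep parallel treated wells for flux.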